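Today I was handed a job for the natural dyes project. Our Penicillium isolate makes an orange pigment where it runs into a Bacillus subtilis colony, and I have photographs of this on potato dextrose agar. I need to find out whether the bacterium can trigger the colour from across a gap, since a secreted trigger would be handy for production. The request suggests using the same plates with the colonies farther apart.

Those plates would give me a thick mat that could mask induction, perhaps by leaving each cell too little signal. Even minimal agar could do that. I need sparse hyphae, so I will pour buffered agar without added carbon or nitrogen and feed each organism from its own 15 mm plug of medium. Then I will watch the facing edge for colour before contact. This idea rests on one different pairing, so I must check that my Penicillium, plated alone, spreads from its plug without turning orange.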